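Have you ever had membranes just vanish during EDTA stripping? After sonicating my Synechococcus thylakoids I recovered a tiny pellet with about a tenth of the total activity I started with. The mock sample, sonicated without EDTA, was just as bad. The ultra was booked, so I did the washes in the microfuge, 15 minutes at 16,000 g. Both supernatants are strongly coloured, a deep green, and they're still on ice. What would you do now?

Your membranes are almost certainly in those green supernatants, so keep them. Sonication makes vesicles too small to pellet in 15 minutes at 16,000 g, and the equally poor mock points away from EDTA.

Assay a little of each supernatant for chlorophyll and activity now, with MgCl2 in excess of the EDTA. Then recover the membranes by whichever route is available:

- The best is 100,000 to 150,000 g for 45 to 60 minutes at 4 °C. Waiting overnight on ice in the dark is reasonable, though PSII activity may fall.
- A high-speed centrifuge at 40,000 to 48,000 g for 60 to 90 minutes should recover much of the material.
- With only the microfuge, add MgCl2 to 10 mM above the EDTA and spin cold at top speed for an hour. Try an aliquot first, because magnesium can let stripped coupling factor rebind.
- A 100 kDa concentrator also works, but retains large stripped proteins.

Resuspend gently in a little storage buffer with a soft brush, treating both samples alike. A pale or blue supernatant tells you the spin worked.

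If the chlorophyll is there but the activity isn't, suspect sonication damage and use shorter pulses on ice next time, or try the EDTA wash without sonicating.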